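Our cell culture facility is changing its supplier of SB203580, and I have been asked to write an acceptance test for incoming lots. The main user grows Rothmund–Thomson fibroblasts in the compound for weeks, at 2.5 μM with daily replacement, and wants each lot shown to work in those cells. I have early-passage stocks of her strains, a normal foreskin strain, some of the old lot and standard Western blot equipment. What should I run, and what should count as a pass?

Most people would start with a phospho-HSP27 (Ser82) blot, confirm that the band weakens in normal cells, and then demand the same of the patient cells. That rule could reject perfectly good drug. Rothmund–Thomson fibroblasts can keep this phosphorylation while p38 is inhibited, presumably because other kinases reach the site. Base acceptance on MK2, the substrate immediately below p38.

1. Seed each strain while it is young and cycling, since senescence can move p38 activation in either direction.
2. Set up vehicle, old-lot and new-lot dishes with matched solvent. Follow the user's schedule of 2.5 μM replaced daily, and harvest them together with phosphatase inhibitors.
3. Make a reference lysate from cells given 30 μM anisomycin for 45 minutes. This marks the position of activated MK2. Treat a portion, prepared without phosphatase inhibitors, with phosphatase to check that the slow band is a phosphorylated form and not an isoform.
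4. Run the gel until 45–50 kDa is well spread, and probe for total MK2. Keep the loading control away from that region.
5. Require a doublet in the vehicle lane. If there is none, the run says nothing about the lot.
6. Pass the lot when the upper band vanishes and the lower band stays. This is the deciding observation, however strong phospho-HSP27 remains. You may record upper/(upper + lower), but there is no validated numerical threshold.
7. If the upper band persists only with the new lot, remake that stock and retest. If it persists with both lots, review the dosing first.

Do not substitute phospho-p38, because SB203580 blocks the enzyme's catalytic activity and that band can even increase.

The HSP27 discrepancy is thinly documented and its mechanism is unknown. If the user wants that marker reported, run phosphorylated and total HSP27 alongside MK2, and rely on it only in strains where they agree.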